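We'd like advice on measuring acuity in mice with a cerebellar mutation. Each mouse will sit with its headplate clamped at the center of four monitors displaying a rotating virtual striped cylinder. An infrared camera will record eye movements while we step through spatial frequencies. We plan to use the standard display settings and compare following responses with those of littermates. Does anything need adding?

Your standard settings will do. Extra care is needed when a cylinder tracks a freely moving mouse's head, because quick repositioning can leave the animal agitated, and its reaction can reposition the cylinder again. Your headplates are clamped, so head movement cannot shift the scene, and there is no reason to slow anything.

Align the cylinder with the fixed head position and calibrate stripe width for that viewing distance. Present both directions, remove fast resetting eye movements, and divide slow eye velocity by stimulus velocity. Go ahead and compare genotypes across spatial frequencies.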